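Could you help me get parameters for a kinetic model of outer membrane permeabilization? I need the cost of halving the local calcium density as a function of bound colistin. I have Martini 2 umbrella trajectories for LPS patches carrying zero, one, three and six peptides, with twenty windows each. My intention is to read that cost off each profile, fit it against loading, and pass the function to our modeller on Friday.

Martini 2 LPS can freeze, along with its ions and headgroup water, when calcium is withdrawn, and more colistin means less withdrawal is needed. At half density, your bare patch could be mobile and your loaded patches frozen. Your function might then slope the wrong way, however well the profiles converged. I would proceed as follows.

1. Average the last microsecond of each window into separate lateral density maps for calcium, LPS core and headgroup water.
2. From those frames, obtain RMSF = √⟨|x − ⟨x⟩|²⟩ for each lipid A phosphate position x. Plot the mean against calcium density at each loading.
3. Using an unbiased run without peptide as your reference, mark where fluctuations fall and the maps, particularly water, turn into sharp spots.
4. Extract costs only if all four systems stay mobile from their minima down to half density. Otherwise, choose a milder depletion they all tolerate, or tell your modeller that displacement and freezing cannot be disentangled.
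5. Test the sign atomistically, with and without colistin, using the same checks. Keeping only mobile windows is not a validated correction.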